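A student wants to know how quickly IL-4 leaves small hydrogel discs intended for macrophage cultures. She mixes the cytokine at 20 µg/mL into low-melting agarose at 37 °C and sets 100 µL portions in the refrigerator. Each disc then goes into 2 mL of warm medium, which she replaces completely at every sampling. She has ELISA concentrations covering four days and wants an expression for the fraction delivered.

Loaded mass equals released mass plus whatever remains or is lost. Fabrication losses can dominate when dilute cytokine is present during radical photocuring, which calls for loading afterwards. Agarose sets by cooling and generates no radicals, so mixing beforehand and ordinary accounting are appropriate.

Each disc starts with 20 µg/mL × 0.1 mL = 2 µg. Complete replacement means that sample i contains only newly released protein, with mass Cᵢ × 2 mL. Adding the intervals gives F = Σ(Cᵢ × 2 mL)/(2 µg), with concentrations in µg/mL. She should plot F against time and read its slope as the release rate.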